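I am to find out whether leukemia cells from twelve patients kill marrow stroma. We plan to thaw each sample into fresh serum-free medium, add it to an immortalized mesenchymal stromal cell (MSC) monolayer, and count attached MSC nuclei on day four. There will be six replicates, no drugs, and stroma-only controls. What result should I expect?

I would be inferring death from absence, in an attached layer that has just received new cells and new medium. Anything that loosens such a layer lowers its count, whether or not cells die.

Primary leukemia cells in fresh medium can make MSC peel and clump, and nobody knows why. So I expect some low counts beside intact controls, and I could wrongly label those patients' cells as killers. Another aliquot might behave differently.

Suspending the cells in MSC-conditioned medium makes detachment less likely. I'll keep separate MSC dishes in serum-free medium for three days, spin the medium down, and use it undiluted at once. Each well will keep its medium and receive half that volume of suspension. Since some layers may still lift, I'll inspect the images and require a death stain before calling any loss killing.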